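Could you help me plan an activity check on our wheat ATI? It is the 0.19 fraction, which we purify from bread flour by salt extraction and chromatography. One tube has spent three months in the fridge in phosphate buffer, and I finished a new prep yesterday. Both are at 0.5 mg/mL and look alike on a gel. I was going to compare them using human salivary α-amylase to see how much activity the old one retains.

Go ahead with amylase. The choice of target becomes a problem with recombinant ATIs: human-cell CM3 and Pichia-made 0.19, CM1 and CM3 can lack both amylase and trypsin inhibition, and limited evidence favors α-glucosidase for human-cell CM3. Your protein comes from flour, and native 0.19 is a well-established inhibitor of salivary amylase.

1. Make matching dilution series of the two preps in an amylase buffer near pH 6.9 that contains chloride.
2. Preincubate each dilution with a fixed amount of enzyme for about 30 minutes at 37 °C.
3. Add soluble starch and stop with dinitrosalicylic acid reagent while product formation is still linear. Heat to develop the color and read at 540 nm.
4. Subtract the corresponding enzyme-free blanks and calculate inhibition as 1 − (signal with inhibitor / signal with buffer).
5. Fit both curves and express retention as 100 × IC50(new) / IC50(old).

Run the preps side by side with replicate wells. If the old tube needs twice the concentration for the same inhibition, it has about half the activity of the new one.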